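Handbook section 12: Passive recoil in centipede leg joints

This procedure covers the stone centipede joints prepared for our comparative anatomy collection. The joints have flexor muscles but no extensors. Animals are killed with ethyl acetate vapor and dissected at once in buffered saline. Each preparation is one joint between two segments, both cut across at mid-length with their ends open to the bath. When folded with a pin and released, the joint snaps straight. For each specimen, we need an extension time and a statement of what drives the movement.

Time the recoil and record it as elastic. That reading would be unsafe for a whole detached leg, because a narrow coxa (the basal segment) can retain hemolymph, which is pressurized by bending and then pushes the joints open. These preparations have no coxa and are open on both sides of the joint. Displaced fluid escapes into the bath, so the ordinary release test answers the question.

1. Keep the preparation submerged and test it promptly. Drying changes the stiffness of the cuticle. Do not move it to ethanol until you have finished, because fixation shortens muscles.

2. Hold the proximal stump by its wall, with the plane of bending facing the camera. This leaves the joint free and prevents perspective from distorting the angles.

3. Photograph the resting position. You need this baseline to judge whether recovery is complete.

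4. Fold the joint to a set angle within its natural range, withdraw the pin cleanly, and film the return. Use a few hundred frames per second, since extension may take only a fraction of a second.

5. Repeat several times with the same bend and holding time, noting the order. Consistent handling makes specimens comparable, and the order helps reveal damage.

6. Divide the number of frames from release to rest by the frame rate. Summarize these times by animal, because repeated bends of one joint are not independent specimens.

7. To locate the spring, cut the ventral membrane while sparing the dorsal hinge, and test again. Loss of extension implicates the membrane. This comes last because it cannot be undone.

Enter the result as "rapid passive extension of the isolated joint, consistent with elastic recoil," followed by the time and the effect of the membrane cut. The entry describes this joint in this species. A living centipede may also use trunk pressure or ground contact to extend its legs.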